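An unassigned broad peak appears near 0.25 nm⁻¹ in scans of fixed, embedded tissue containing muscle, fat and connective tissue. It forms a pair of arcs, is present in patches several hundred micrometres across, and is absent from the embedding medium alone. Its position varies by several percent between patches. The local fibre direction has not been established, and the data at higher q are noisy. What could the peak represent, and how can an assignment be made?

My best bet is the equatorial (1,0) reflection of the muscle filament lattice. Your peak corresponds to 25 nm, compared with roughly 35 to 40 nm in fresh muscle. Processing into paraffin or Technovit 9100 can shrink the lattice that much, so check which medium was used. Fibre bundles would explain the patches, and uneven shrinkage the varying position.

Next comes side-to-side packing or form factor scattering from collagen fibrils, which can also give broad arcs. Collagen's third axial order is less likely, because it is sharp and normally lies at 0.28 to 0.30 nm⁻¹. Tough as collagen is, its axial orders can also vanish in Technovit 9100 while the muscle peaks survive. Fat is a poor fit, with its main spacings at only a few nanometres.

The quickest test is to map the peak area and overlay it on an adjacent section, using trichrome for paraffin or toluidine blue for resin. This gives you both tissue identity and fibre direction. Arcs lying across the fibre direction in muscle support the lattice. In connective tissue, arcs across the fibres suggest fibril packing or size, while arcs along them suggest an axial repeat.

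For confirmation, align and sum frames within each patch, since pooling patches smears weak peaks. A (1,1) reflection near 0.43 nm⁻¹ in the same direction supports a hexagonal lattice, although its absence proves little. If doubt remains, scan identically processed muscle and tendon of known orientation, and meanwhile report an oriented 25 nm spacing, provisionally muscle.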